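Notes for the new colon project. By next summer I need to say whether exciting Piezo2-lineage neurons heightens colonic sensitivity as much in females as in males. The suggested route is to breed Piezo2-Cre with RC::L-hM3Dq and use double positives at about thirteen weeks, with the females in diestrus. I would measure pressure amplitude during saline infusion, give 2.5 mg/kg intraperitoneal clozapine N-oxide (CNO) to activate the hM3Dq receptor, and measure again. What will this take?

It will take different mice. In young adults of this cross, 1–3 mg/kg CNO kills females and leaves males alive, so I cannot share a dose between them.

Could I adjust my way around it? Above about 0.01 mg/kg, these females develop labored breathing and don't recover over several hours. That happens at every estrous stage, so choosing diestrus won't help. Intrathecal delivery of 3 µL of 26 µM CNO causes labored breathing too. I have no established safe, effective female dose by either route.

What I need to change is where the receptor is expressed.

1. I'll use Piezo2-Cre mice of both sexes, and confirm by genotyping that none carries the hM3Dq allele.
2. I'll dilute 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry (Addgene 44361-AAVrg) into 20 µL of saline.
3. Under our approved surgical protocol, I'll inject the colonic muscle wall at four sites along 1 cm, 3 cm from the anus.
4. I'll wait two months for expression.
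5. I'll record baseline pressure amplitude, give 2 mg/kg CNO intraperitoneally, and record again while watching breathing.
6. Postmortem, I'll confirm mCherry in the T13–L2 and L6 dorsal root ganglia and its absence from L4.

In Piezo2-Cre mice, this avoids labored breathing in females and raises colonic sensitivity in males. It doesn't detectably sensitize females, though a small effect could go unnoticed. The males will therefore be my positive controls, and I must verify expression in every female, so that I don't mistake a missed injection for a sex difference.

A significant change in males beside a nonsignificant one in females won't answer the question. I'll test the sex-by-treatment interaction directly and give the female estimate with its confidence interval.

Today I'll drop the cross from the plan, order the virus, and schedule surgery two months ahead of the recordings.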